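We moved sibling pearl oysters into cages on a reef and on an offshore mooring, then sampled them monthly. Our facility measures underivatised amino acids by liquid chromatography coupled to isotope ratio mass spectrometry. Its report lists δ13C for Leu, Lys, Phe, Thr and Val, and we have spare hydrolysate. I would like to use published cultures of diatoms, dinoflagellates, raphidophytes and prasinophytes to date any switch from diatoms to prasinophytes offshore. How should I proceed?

Send the spare hydrolysate back for isoleucine, making sure that its peak is resolved from leucine. With your present five amino acids, cultured diatoms and prasinophytes are likely to overlap, so even a complete switch could go unseen. That overlap lies in the algae's isotope patterns and applies whichever instrument you use. If the facility must sacrifice something, all four groups can still separate without lysine.

While you wait, confirm the loss yourself, as it rests on a single library. Express each culture's values as differences from its own panel mean, remove one redundant column, and cross-validate a linear discriminant classifier. Do this with and without Ile, recalculating the means, and count how often diatoms and prasinophytes are mistaken for each other.

Once Ile arrives, centre the oysters over the same six amino acids and plot their discriminant scores by month. Flag animals far from all cultures, and describe any trend as changing resemblance. If Ile cannot be measured and the pair merges, plot each centred amino acid by month and site without naming an algal source.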